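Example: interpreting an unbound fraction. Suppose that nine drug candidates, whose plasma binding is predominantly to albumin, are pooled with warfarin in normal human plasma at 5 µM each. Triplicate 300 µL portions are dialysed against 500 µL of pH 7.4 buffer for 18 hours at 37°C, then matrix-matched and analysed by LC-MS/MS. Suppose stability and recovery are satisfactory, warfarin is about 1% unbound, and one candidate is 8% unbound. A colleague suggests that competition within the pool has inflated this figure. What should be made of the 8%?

A candidate molecule entering this plasma meets roughly 600 µM albumin, while all ten compounds together amount to 50 µM. It binds and dissociates repeatedly, and competition matters only if it often finds its site occupied. Even if every compound bound tightly to the same single site, more than 90% of those sites would remain vacant. Because the ratio of bound to free drug scales with vacant sites, the unbound fraction would rise by at most about 9% in relative terms, turning roughly 7.4% into 8%. Doubling it would require about half the sites to be blocked. Competition could be substantial on the much scarcer alpha-1-acid glycoprotein, but these candidates bind mainly to albumin. Warfarin, sharing the pool, also shows its usual value of about 1%, although it reports chiefly on its own site.

Over the next 18 hours, free molecules cross the membrane while albumin stays behind, so occupancy, if anything, falls slightly. The molecule could meet altered conditions if carbon dioxide loss raised the pH or incoming water diluted the plasma. These effects are usually modest in properly buffered dialysis, and the warfarin result argues against gross disturbance or protein leakage. Satisfactory stability and recovery indicate that the candidate remains intact and in solution, and 18 hours is normally ample for equilibration at this degree of binding.

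The 8% should be accepted as the candidate's unbound fraction, corresponding to about 92% bound. Pooling could account for roughly 0.6 percentage points at worst, and probably less, so the suggested competition does not warrant repeating the measurement singly.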